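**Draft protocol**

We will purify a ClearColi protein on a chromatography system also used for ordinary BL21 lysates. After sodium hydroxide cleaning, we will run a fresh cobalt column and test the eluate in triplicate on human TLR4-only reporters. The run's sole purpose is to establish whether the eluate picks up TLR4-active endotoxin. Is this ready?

**Comments**

A detector with one route to a signal overlooks events that take another, much as a DNA-based cortisol sensor misses binding that produces no shape change. This eluate may well contain monocyte stimulants, probably lipoproteins, that the reporters cannot see. Preparing it for immune experiments would call for polymyxin B resin and a check on CD14-rich monocytic reporters.

That blind spot matters only when the claim is broader than the test. Your question is TLR4 activity itself, and stimulants of other receptors cannot change the answer. Proceed as drafted.

1. Clean the system and collect the eluate.
2. Assay it with the usual buffer, LPS and spiked-sample controls.
3. Report TLR4 activity with its detection limit.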